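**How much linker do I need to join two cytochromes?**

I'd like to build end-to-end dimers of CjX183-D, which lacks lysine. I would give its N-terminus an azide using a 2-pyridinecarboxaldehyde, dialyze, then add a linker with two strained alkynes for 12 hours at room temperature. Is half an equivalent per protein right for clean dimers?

That ratio assumes one azide each. With 2-pyridinecarboxaldehydes, roughly 25–65% of CjX183-D remains doubly modified after dialysis, so your linker could build longer chains. The second attachment point hasn't been pinned down.

First count handles by intact mass spectrometry after a day's dialysis at 4 °C, then after another 12 hours dialyzing at room temperature. If extras survive the cold or too few handles last, test an oxazoline or 2-ethynylbenzaldehyde likewise, as both modify this protein once. When one passes, add half an equivalent of linker per singly modified protein.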